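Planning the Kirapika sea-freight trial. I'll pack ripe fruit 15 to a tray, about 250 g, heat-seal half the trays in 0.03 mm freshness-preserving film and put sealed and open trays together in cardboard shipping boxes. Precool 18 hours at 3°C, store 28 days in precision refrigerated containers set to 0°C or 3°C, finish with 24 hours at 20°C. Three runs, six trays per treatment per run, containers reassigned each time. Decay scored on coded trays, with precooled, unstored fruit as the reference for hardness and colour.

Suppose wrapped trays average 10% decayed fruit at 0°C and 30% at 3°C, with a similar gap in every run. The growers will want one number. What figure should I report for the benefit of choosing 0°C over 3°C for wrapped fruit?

Cold slows both fruit respiration and mould growth, and over four weeks a few degrees can make a large difference. Sugars hold the fruit's freezing point a little below 0°C, so a precision container can run at that setting. The film retains moisture and may alter the tray atmosphere, but both groups have the same film, and any change in its behaviour with temperature is part of what growers get by choosing 0°C. Reassigning containers and finding a similar gap in each run makes one odd container an unlikely explanation, and coded trays keep the scoring fair.

I'll report 20 percentage points less decay at 0°C: 10% against 30% for wrapped fruit after 28 days plus a day at 20°C. That is about three more sound fruit per tray of 15, or two-thirds less decay. Any confidence interval should come from the three run-level differences, since temperature is applied to whole containers. For the growers, the headline is 20 fewer decayed fruit in every 100 packed.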